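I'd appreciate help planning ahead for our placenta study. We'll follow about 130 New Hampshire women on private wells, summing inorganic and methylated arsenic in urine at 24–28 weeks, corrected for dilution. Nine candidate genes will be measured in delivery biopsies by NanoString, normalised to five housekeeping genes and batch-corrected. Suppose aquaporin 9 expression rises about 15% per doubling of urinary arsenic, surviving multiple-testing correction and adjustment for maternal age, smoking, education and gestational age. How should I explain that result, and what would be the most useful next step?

Picture a trophoblast bathed for months in maternal blood carrying arsenic. Aquaporin 9 admits arsenite, which is uncharged at physiological pH, so a change in its expression is biologically plausible and could affect uptake. We sample urine months before delivery, but continued use of one well should keep exposure reasonably stable. Fluctuations would mostly weaken the association.

That cell then goes through labour, loses its blood supply and waits for biopsy. Stress and incoming neutrophils, which express aquaporin 9, could shift our reading. To create the slope, however, labour or collection delay would have to track urinary arsenic consistently. We have no reason to expect that, so these are more likely sources of scatter, which we can check against delivery records.

Could the cell be responding to another metal in the water? Suppose, as a rough illustration, that its log concentration correlates with arsenic's at 0.3 and has a similar spread. To explain our whole 15%, it would need to raise expression about 60% per doubling. That is a large effect for an unspecified contaminant, so co-exposure is possible but is not the leading explanation. A metals panel on stored urine or water would be a useful check.

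We should explain the result as a credible dose-related association: higher mid-pregnancy arsenic accompanies more placental aquaporin 9 mRNA, about 32% more across a fourfold exposure difference. It fits an arsenic-responsive transport pathway, without yet establishing causation, increased fetal transfer or harm. The most useful next step is to expose primary trophoblasts or placental explants to low, exposure-relevant arsenite concentrations for several days, measuring aquaporin 9 RNA, protein and arsenic uptake, with and without knockdown. That tests both whether arsenic induces the channel and whether the induction matters.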